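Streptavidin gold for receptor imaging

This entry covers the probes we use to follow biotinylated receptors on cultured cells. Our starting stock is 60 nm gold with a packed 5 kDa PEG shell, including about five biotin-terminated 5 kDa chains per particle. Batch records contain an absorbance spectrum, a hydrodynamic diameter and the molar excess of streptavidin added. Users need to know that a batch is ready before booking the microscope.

Replace the background with 3 kDa PEG, and approve batches by binding.

1. Keep the tether at 5 kDa so that biotin protrudes. Matching lengths shield it, giving association constants near 10²–10³ M⁻¹s⁻¹, so even hundredfold excess can leave most probes empty.
2. Load at 20, 200 and 2,000 nM for an hour and look for a capture plateau, because those constants are only rough estimates.
3. Compare washed, equally concentrated batches by initial capture on biotin glass, because diameter cannot establish loading. Subtract blocked controls and work well below the transport limit, which masks differences.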